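Dear colleague,

A yeast biochemist would assume that a protein missing from a stress granule pellet was never in granules. But after mild heat, a protein can form visible foci and still miss the pellet, probably because lysis breaks its hold. Preparing a sample can erase the association being sought. That brings me to your plan.

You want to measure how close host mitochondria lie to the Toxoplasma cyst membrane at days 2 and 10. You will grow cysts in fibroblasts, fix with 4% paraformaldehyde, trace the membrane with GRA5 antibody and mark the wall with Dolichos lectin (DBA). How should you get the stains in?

You too must open a sample while keeping a fragile association, with detergent in place of lysis. Mature cysts happen to be especially sensitive. Even 0.01% saponin, kept in the buffers, can strip their peripheral GRA5, so your landmark would vanish or seem to move inward.

Yeast workers crosslink first, but you are already fixing, so limit the exposure. Fix for 10 minutes, quench with 0.1 M glycine, give 0.01% saponin for 10 minutes, and then omit detergent entirely. DBA won't show day-2 walls after this pulse, so find cysts by transmitted light and confirm them with a bradyzoite marker. For the wall, stain a second coverslip at both ages with saponin throughout.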